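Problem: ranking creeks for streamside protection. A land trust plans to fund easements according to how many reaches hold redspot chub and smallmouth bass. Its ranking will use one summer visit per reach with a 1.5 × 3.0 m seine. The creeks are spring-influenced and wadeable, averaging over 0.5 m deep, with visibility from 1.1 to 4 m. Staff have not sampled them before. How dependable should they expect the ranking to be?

Likely fault: Expect occupied reaches to score as empty, which can push valuable creeks down the ranking. Snorkeling such streams typically detects these species two to three times as often as a small seine, though the methods can be about equal for chub and young bass in some regions. Netting also detects less in murkier water, so cloudy creeks may be penalized unfairly.

Fix: Snorkel wherever horizontal Secchi visibility exceeds 1 m. Don't switch to the net merely because the view worsens. Snorkeling may remain better down to about 1 m, although evidence there is sparse. One workable design is two visits per reach in the season, analyzed with an occupancy model that allows detection to vary with species, method, clarity and other site conditions.

Check: Because funding hinges on absences in unfamiliar creeks, use both methods twice at 10–15 likely occupied reaches, several with 1–1.5 m visibility. Alternate the order and confirm some identifications by capture. Raise the cutoff if snorkeling wins only in clearer water, and retain the seine if it wins or adds detections. Then rank creeks by estimated occupancy.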